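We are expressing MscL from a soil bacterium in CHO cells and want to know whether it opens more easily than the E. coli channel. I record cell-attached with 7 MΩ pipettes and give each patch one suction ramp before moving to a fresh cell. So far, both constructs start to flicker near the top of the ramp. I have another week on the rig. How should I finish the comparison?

Spend the week stimulating each patch repeatedly. A fresh patch often gives partial responses, bursts of small events whose threshold can be similar even for channels of very different sensitivity. The cytoskeleton probably resists the first stretches, so more single ramps could just reinforce a false tie.

Ramp to about 150 mmHg, continuing through the flickers, then release and allow recovery. Try about ten cycles in a pilot, then fix the count, ramp rate and rest interval. You want several full responses, which are larger, quieter and close sharply on release.

Classify sweeps by shape with construct and pressure hidden, discarding any that fail to return to baseline. Read the pressure at current onset, average each class separately per patch, and **compare the channels on full responses**, with cells as replicates. Also report partial thresholds, cycles to conversion and the fraction of patches that never convert.

The evidence for this is narrow and comes from neurons. In your CHO cells, check that excised patches give similar thresholds to full responses and that identically stimulated reporter-only cells stay quiet.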